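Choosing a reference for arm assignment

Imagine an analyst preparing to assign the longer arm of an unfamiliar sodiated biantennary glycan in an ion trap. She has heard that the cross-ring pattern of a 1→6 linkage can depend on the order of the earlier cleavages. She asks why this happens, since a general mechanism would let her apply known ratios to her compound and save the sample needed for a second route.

The cause is unknown. The effect itself is established for the 2-aminobenzamide-tagged glycan 6-G1 in a linear ion trap. Its 1→6 fragment loses 60, 90 and 120 Da at about 5:3.5:1 when the core is removed last, and at about 4:6:1 when the 3-arm is removed last. Fragments of equal mass isolated together can distort ratios, but they have not been shown to produce this shift. If they do, a different glycan might give different numbers.

The analyst thus has no mechanism from which to predict her compound's behavior, and she should spend the sample on both routes. Simply choosing the strongest peak would risk mistaking a 1→6 arm for a 1→3 arm.

She first prepares 50 µM glycan with 50 µM NaCl in 50:50 water/methanol for nanospray. She uses helium, a normalized collision energy of 30–40%, an activation Q of 0.25, an activation time of 30 ms and an isolation width of 1 u.

Next she removes the core GlcNAc residues followed by the shorter arm, selecting the C-type ion whose reducing end is the branching mannose. She fragments it and records the three losses. She then returns to the precursor, removes the shorter arm followed by the core, and records them again.

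Finally, she reads the spectra as a pair. A pattern of 4 : 6±1 : 1±0.5 from the first route that becomes 5 : 3.5±1 : 1±0.5 from the second identifies 1→6. A 90 Da loss at least five times each other loss by both routes identifies 1→3. With anything else, she withholds the assignment, looks for equal-mass fragments and calibrates with 6-G1 and 3-G1 before proposing a mixture. Her sample budget should accordingly cover both cleavage orders from the start.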